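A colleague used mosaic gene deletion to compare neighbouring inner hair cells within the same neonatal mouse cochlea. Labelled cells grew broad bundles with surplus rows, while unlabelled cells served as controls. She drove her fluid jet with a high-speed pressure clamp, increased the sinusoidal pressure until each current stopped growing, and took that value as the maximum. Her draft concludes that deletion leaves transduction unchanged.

The conclusion is premature. Neither internal controls nor precise pressure prevents malformed bundles from splitting before full recruitment, so their plateaus may conceal larger currents. She should record again at a pressure that preserves cohesion, commanding a burst, a sustained excitatory pressure step and an identical burst. She should enlarge only the step, gently, until the second response stops rising. A second-to-first amplitude ratio above one suggests that her original stimulus missed current. Because this approach has little validation, she should check it against step-free pairs before comparing the largest reproducible responses.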